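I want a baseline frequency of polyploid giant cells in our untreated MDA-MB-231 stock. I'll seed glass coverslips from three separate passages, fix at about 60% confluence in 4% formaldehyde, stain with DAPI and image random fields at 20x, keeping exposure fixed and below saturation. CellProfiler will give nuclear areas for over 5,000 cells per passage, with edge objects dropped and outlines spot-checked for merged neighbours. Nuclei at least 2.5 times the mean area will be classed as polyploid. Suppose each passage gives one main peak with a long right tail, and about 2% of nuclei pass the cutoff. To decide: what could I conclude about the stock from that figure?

DAPI binds in the minor groove of DNA, favouring AT-rich sequence, and lights up the whole nucleus. CellProfiler draws a boundary around that signal, so the measurement is the nuclear footprint, which generally grows with DNA content. Ordinary G2 nuclei have roughly 1.5 to 2 times the G1 area, and the mean already lies above the G1 value, so a cutoff at 2.5 times the mean excludes nearly all normally cycling cells.

Could differences in DAPI binding make ordinary nuclei look giant? They would mainly change brightness. To reach 2.5 times the area, a nucleus would have to appear about 1.6 times as wide, which means adding several micrometres on every side. With fixed, unsaturated exposure, staining differences should shift an edge by only a pixel or two, far too little to produce this tail. Merged neighbours and clipped nuclei are already dealt with by the outline checks and edge exclusion.

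At 5,000 cells, 2% is about 100 nuclei per passage, giving a counting error of roughly 0.2 percentage points. Agreement across three passages shows that the figure is reproducible under these culture conditions.

The untreated stock therefore contains a small, consistent subpopulation of about 2%, or one in fifty, that qualifies as polyploid giant cells by the nuclear area criterion. Record that as the baseline, together with the three passage values and the cutoff in square micrometres.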